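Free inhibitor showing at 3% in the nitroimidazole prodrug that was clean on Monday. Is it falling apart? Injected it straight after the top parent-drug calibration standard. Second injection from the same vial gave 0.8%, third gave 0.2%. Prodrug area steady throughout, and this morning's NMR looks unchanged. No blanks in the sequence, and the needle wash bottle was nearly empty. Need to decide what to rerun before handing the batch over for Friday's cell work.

This is almost certainly carryover from the top standard. The peak drops about fourfold per injection, whereas degradation would hold steady or grow, and the NMR is unchanged. Only a short rerun is needed:

- Refill and prime the needle wash with something that dissolves the parent well.
- Run blanks until clean, then fresh prodrug solution in duplicate.
- Run standards last, low to high, followed by two blanks to check the wash.

If the prodrug matches Monday's trace, the batch can go for Friday. A 0.1% parent standard is worth including, since traces of free inhibitor can narrow the hypoxia window.

Persistently dirty blanks would call for a longer wash, then checking the needle seat and rotor seal. Only a reproducible parent peak after clean blanks would justify repurifying.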